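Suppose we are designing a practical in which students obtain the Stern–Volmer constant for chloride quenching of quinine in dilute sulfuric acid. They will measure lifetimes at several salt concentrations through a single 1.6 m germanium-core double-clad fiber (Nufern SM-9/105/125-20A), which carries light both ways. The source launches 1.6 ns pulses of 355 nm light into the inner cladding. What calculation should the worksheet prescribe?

The waveform contains an early fiber pulse of area B and a later quinine pulse of area S. I suspect the launch end supplies most of the former. Quinine's signal is delayed by the round trip, 2nL/c, about 16 ns for refractive index n ≈ 1.5 and length L = 1.6 m.

Let their mean arrival times be tB and tS, and let t₀ be the instrument response's mean, including transit. The true lifetime is τ = tS − t₀. Averaging everything instead gives

τ(apparent) = (B·tB + S·tS)/(B + S) − t₀ = τ − [B/(B + S)](tS − tB).

Chloride reduces S, increasing the background's weight and exaggerating the quenching. Excluding the first pulse sets B to zero and recovers τ.

Students should therefore first verify that a quinine-free blank is unsaturated and fades to baseline before the saltiest sample's signal rises. With that confirmed, have them gate from the valley through quinine's entire decay, calculate τ, and take the constant from the slope of τ(no salt)/τ against chloride concentration.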